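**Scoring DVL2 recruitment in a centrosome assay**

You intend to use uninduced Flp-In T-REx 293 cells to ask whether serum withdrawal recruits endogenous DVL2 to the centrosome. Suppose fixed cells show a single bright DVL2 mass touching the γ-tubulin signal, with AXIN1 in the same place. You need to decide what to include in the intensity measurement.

A quick measurement risks crediting the centrosome with protein collected by adenoviral E1B-55k. In HEK293 cells, this resident protein pulls DVL2, AXIN1, APC and tankyrase into large bodies next to the nucleus. Treat your derivative as possibly affected. Masking out every such mass is also unsafe, because E1B-55k may enlarge a real centrosomal assembly.

**Identify the mass.** Staining patterns differ among labs, so check your culture. Co-stain E1B-55k (2A6, 1:50) with tankyrase (H-350, 1:50), and with DVL2 on a second coverslip. Take wide-field Z-stacks at 63x and tally overlap in roughly 100 cells.

**Test its dependence.** Give parallel cultures 40 nM E1B-55k or control siRNA. Replace the medium after 24 hours, then fix and lyse at 72 hours. Blot for depletion and remeasure DVL2. In HEK293, about three in four spherical bodies vanish, although rods with some tankyrase can remain.

**Act on the result.** If your derivative behaves like its parent, the masses will be E1B-55k-positive and decline. In that case, run the serum withdrawal in an E1B-55k-free line such as hTERT RPE-1 and quantify recruitment there.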